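Anyone running a protein blot might take the total amount of an enzyme as a safe benchmark for its phosphorylated form. But some drugs that block the enzyme AKT also lower its abundance over many hours, and nobody knows why. The phosphorylated share swells partly because the benchmark has shrunk.

Urine chemists meet the same arithmetic. They correct for dilution by dividing by the overall concentration of dissolved material. After a long drink that figure drops, and a compound whose signal stays level seems to surge. Both corrections write their own movement into the answer.

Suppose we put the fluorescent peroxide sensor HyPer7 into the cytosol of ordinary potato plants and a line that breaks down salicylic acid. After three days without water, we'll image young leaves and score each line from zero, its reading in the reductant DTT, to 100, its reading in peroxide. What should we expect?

Here too the benchmark is measured in the altered material, and may change with it. The drought reading is the signal, while the DTT reading stands where total AKT or urine concentration stood. Should that zero creep upward, the modified potatoes will look spuriously protected, and might even score below zero.

There is reason to suspect so. In a tobacco relative depleted of salicylic acid, DTT can oxidise HyPer7, probably because the tissue responds by making peroxide. Whether potato does likewise needs checking. Compare 10 mM DTT with a mock treatment after three minutes, in both lines, watered and dry. Wherever the ratio fails to drop, set zero with the peroxide-removing enzyme ascorbate peroxidase, targeted to the cytosol, used without DTT and verified against controls. Failing that, if the maxima agree, use the ordinary plants' endpoints for both and label the scale wild-type-referenced.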